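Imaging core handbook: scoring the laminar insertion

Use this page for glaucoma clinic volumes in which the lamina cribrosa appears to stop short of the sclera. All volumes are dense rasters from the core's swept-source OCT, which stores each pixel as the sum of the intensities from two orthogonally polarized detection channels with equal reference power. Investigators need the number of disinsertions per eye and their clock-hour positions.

Score these volumes by the usual criteria. A false gap at the insertion can arise when an instrument detects just one polarization component and scleral birefringence steers light out of it. Our stored pixels already add the intensities of both components, so that cause is absent and no rescan or caveat is called for.

1. Hide the clinical record, because knowing where the field loss lies can sway your reading.
2. Follow the gap through neighboring B-scans. A dark patch confined to one slice may be noise.
3. Inspect the tissue above it. Vessels and a thick rim still cast shadows, which usually darken the whole column beneath them. Mark the sector ungradable if you cannot see the insertion.
4. View the region en face to verify that the gap follows the laminar margin and does not track a vessel.
5. Record each gap that passes as a disinsertion, with its clock hour in right-eye orientation so that eyes can be pooled.
6. Obtain an independent second reading, since borderline calls differ between graders, and resolve disagreements before releasing the counts.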